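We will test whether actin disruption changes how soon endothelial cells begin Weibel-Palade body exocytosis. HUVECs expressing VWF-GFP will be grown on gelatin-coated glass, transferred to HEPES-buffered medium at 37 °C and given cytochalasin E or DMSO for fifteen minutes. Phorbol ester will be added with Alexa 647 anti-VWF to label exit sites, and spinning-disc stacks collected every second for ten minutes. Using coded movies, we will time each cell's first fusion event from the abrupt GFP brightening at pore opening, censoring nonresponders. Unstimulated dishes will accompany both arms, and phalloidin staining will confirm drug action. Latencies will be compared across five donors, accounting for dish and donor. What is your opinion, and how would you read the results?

The main thing to check is whether cytochalasin could alter detection of an event without altering its timing. Actin coats help expel VWF from fused Weibel-Palade bodies, so disrupting actin can delay cargo release and external antibody labelling. That would confound a latency based on granule emptying or the Alexa 647 signal. Your endpoint comes earlier, however. GFP brightens when the acidic lumen neutralises through the pore, and proton exchange needs neither actin contraction nor VWF expulsion. Even a granule that fuses and fails to empty should register.

The antibody could cross-link emerging VWF and affect string formation, but it reaches its target only after fusion, so it is unlikely to shift the first event. Cytochalasin may also cause retraction and move granules through focus. Stacks reduce that risk, and abrupt brightening should be distinguishable from gradual movement. The unstimulated dishes will show whether the drug itself provokes fusion or similar-looking events, while phalloidin confirms that it acted.

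Phorbol ester works relatively slowly, typically over minutes, so one-second sampling is ample. Some cells may not respond within ten minutes, but censoring retains them in the comparison. Cells with more granules will tend to fire sooner, although a fifteen-minute pretreatment is unlikely to change the stores much unless it triggers secretion, which the unstimulated dishes should help reveal.

I would read the results as the cumulative fraction of cells that have fused over time. Earlier onset would be consistent with actin restraining granule access or fusion, and later onset with actin supporting delivery or signalling. Unchanged onset alongside weaker antibody labelling would suggest an effect after fusion.

I would go ahead as planned. I am fairly confident that the risk of mistaking impaired expulsion for delayed fusion is low, and the conclusion will apply to the onset of phorbol-evoked fusion rather than to total VWF secretion.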